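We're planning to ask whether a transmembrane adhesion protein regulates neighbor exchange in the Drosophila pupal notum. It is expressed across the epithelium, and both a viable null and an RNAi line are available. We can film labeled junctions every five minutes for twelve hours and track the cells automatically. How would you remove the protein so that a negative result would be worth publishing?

Each event you track pits an existing contact against a prospective one. Adhesion probably influences such events through the differences among nearby cells, so a tissue that loses a protein evenly may go on rearranging much as before.

In your movies, the rivals are the pair of cells about to separate and the pair about to touch, with a ring of others attached to both. A whole mutant might give normal exchange rates and lead you to dismiss a regulator. The evidence comes from two proteins in the retina, so in the notum this is only a suspicion, and I can't say which positions would be sensitive.

The check is to remove the protein from some cells while their neighbors retain it. Generate small, marked FLP/FRT clones of the null, and film homozygotes as well. Since notum cells lack the fixed identities of cone cells, pick four-cell groups in the first frame, so that you also count those that never exchange. Record whether one or both cells on the central junction are mutant, do likewise for the two at its ends, and genotype the surrounding ring. For each class, compare the fractions that keep the junction, stall at a vertex or finish with those in wild-type groups and homozygotes. Call the protein dispensable only if well-sampled mixed classes are normal too.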